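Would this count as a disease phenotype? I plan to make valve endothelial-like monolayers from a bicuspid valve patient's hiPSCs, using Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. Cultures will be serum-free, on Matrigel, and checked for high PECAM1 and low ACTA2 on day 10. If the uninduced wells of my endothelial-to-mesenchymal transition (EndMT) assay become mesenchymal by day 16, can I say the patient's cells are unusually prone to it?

Best answer: People will suspect serum of driving the change, but you aren't using any. My concern is that you are treating a marker's presence as proof of a more demanding property. When success has additional requirements, the marker also passes samples that will fail. Bacillus spores can carry a plasmid's resistance marker yet show none of its fluorescent label. Nobody knows exactly why, but glowing takes more than carrying the DNA.

Here PECAM1 corresponds to resistance, and staying endothelial to glowing. You would be assuming that healthy cells with the same stain would last, and might blame the patient for the recipe's effect.

Cells made your way can look excellent on day 10 and lose their identity by day 16 without induction, probably because BMP4 and TGFβ1 themselves favour EndMT. Other labs' experience is mixed, with some cultures lasting several passages, so test yours.

Specify your progenitors in E6 with 100 ng/mL VEGF as the sole factor from days 4 to 10, feeding every other day, and leave controls at that concentration. Run healthy lines alongside. Before interpreting any patient difference, confirm that their uninduced wells still have cobblestone cells with PECAM1 and nuclear NFATC1 on day 16.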